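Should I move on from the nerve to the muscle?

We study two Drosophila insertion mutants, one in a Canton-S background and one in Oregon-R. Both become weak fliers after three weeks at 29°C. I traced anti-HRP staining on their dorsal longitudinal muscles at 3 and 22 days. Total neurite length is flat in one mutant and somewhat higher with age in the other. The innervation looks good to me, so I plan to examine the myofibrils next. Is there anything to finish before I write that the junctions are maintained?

You still need to look at the synapses. Level or rising length is just what poorly flying mutants often show while their junctions deteriorate. Anti-HRP outlines the neuron's membrane, and that outline can persist or spread after synaptic proteins are gone. The share of boutons still carrying those proteins reveals decline much more consistently.

Set up both mutants again, each beside its own background, and test flight at 3 and 22 days. At each age, label the muscles for HRP together with Synapsin for the presynaptic side and dPak for the postsynaptic side. Two days in primary antibody at 4°C works well.

Image an identical location and depth in every fly, since length scales with the tissue sampled. A good choice is fiber D, taking 30 slices at 1 µm steps from its anterior surface with a 63× objective and 2.5× zoom.

Next, trace the branches and outline every bouton from HRP only. If Synapsin guides your choice, boutons that have lost it never enter the denominator. Lock the marker thresholds using young controls, then work out 100 × positive boutons / all boutons separately for Synapsin and dPak. Base your conclusion on these two percentages.

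Also give bouton density, which is 1,000 × boutons / length in µm, and the raw bouton number. In your growing line, extra length alone could reduce density.

Analyze each mutant against its matching stock with a genotype-by-age interaction, testing length for change in either direction. The pairing matters because backgrounds age differently, and some gain length and lose density without any mutation.

If a mutant loses markers beyond its control, you have support for defective maintenance. Compare that with flight, remembering that flies can lose markers and still fly. The pattern has been examined in few animals and alleles, and shortening does occur in some lines, so run a pilot before sizing the full experiment.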